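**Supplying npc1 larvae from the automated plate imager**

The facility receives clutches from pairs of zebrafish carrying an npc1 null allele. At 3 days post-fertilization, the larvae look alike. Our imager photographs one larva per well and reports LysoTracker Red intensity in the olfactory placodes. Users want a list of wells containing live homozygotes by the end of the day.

1. Rinse larvae twice, then stain for one hour in darkness with 1 µM LysoTracker Red. Include known wild types to provide a reference.
2. Rinse three times to remove free dye.
3. **Hold larvae in dye-free egg water for two hours, dark and at 28.5°C, before scanning.** Mutants start only slightly brighter, so even a sensitive camera separates them poorly. Contrast develops as siblings fade and mutants retain dye. Extra rinses cannot replace this time.
4. Stagger plates so that all are scanned after equal waits.
5. Anesthetize in 0.16 mg/ml tricaine to prevent movement, and scan the wild types first. If they remain bright, change the water and wait longer.
6. List wells whose placodes remain strongly fluorescent, then rinse those larvae. Expect about a quarter, since far more suggests incomplete washout.
7. Validate the imager before routine use, because evidence for this timing is limited. Scan at one, two and three hours, genotype bright and dim larvae, and choose the interval that excludes siblings while retaining most mutants.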